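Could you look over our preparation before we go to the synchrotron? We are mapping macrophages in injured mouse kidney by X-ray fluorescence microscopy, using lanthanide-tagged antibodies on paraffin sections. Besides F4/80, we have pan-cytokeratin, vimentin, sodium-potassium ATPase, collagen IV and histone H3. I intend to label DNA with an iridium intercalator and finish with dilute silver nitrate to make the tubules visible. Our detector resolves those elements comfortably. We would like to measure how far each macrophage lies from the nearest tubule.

Take the silver bath out of your protocol. Silver nitrate and the iridium stain can precipitate together at just 10 µM silver, and no detector resolution helps when a particle holds both elements. Your tubules might look fine while deposits are segmented as nuclei and enter your distance measurements. Ignoring the silver map later would leave the iridium map just as contaminated.

Here is what I would do.

1. Follow the antibodies with two washes in Tris-buffered saline, ten minutes of intercalator and one five-minute wash in the same buffer. Desalt with a quick dip in doubly distilled water, then let the sections dry overnight at room temperature.
2. Draw the tubules and interstitium from your cytokeratin, vimentin, ATPase and collagen maps, keeping those that stain well. For each map, call the 0.5th percentile low and the 99.5th percentile high. Compute (intensity − low)/(high − low), clip to the range zero to one and average the maps.
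3. Confirm that this image covers the tissue, then segment it together with the nuclear map.
4. Inspect counterstain overlays for coincident flakes and compute Pearson correlations on mean intensities per cell. Expect iridium to track histone H3, and return to the images whenever a correlation surprises you.
5. For more anatomy, stain the scanned section with hematoxylin and eosin and align the images. Eosin may be paler where you scanned intensively.

For a future panel, consider a rhodium intercalator as the tissue counterstain, with histone H3 marking nuclei.

Nobody has established how severe the precipitation is or what drives it. Buffer chloride is a possibility, but do not count on rinsing or dilution to solve it. Should you require silver, test each stain separately and both together on spare kidney sections, with a water wash before roughly 10 µM silver. Proceed only with flake-free sections and an unchanged nuclear pattern.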